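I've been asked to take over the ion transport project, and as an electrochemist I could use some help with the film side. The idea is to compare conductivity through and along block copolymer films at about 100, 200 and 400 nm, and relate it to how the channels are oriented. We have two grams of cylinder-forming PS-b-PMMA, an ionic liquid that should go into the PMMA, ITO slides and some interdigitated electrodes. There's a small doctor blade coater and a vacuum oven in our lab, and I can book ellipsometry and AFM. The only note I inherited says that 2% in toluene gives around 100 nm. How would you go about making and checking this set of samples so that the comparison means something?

I'd establish one reproducible, loaded 100 nm film first, then make the series. Thickness and ionic liquid can both change orientation, so measure it for every condition.

Treat the inherited note as a rough guide, since it may refer to spinning. Try 2, 3 and 5% in toluene with a 100 to 200 µm gap at 5 to 30 mm/s, and calibrate on silicon by ellipsometry. Faster generally gives thicker films. At about 50 µL per slide, two grams is ample. Check thickness on real electrodes with an AFM scratch.

Make each thickness in one pass. Stacked blade coats can orient differently even after annealing, apparently because each starts ordering before they merge, and you could mistake that for a thickness effect.

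Anneal under vacuum, starting at 180 to 190 °C overnight, and cool before venting. Expect mostly lying or mixed cylinders. A neutral random copolymer layer and about 230 °C favour standing ones, though less reliably at 400 nm, and the layer adds series impedance that needs its own control. If PMMA cylinders won't stand at 200 nm on that layer, try two 100 nm coats as a separate set, annealed together for 20 minutes at 250 °C. It may not work for your polymer, so check that the thicknesses add and image a cross-section.

I'd load after annealing, which spares the ionic liquid the heat. Soak, blow off the excess and follow swelling by ellipsometry, aiming for equal fractional uptake. If uptake is poor, cast both together from THF, starting near 20% liquid relative to PMMA mass. That fixes composition but can change the morphology.

Image loaded films on both electrode types. In AFM, dots suggest standing cylinders and stripes lying ones, but only at the surface, so seek GISAXS or cross-sectional SEM for the thickest films.

For through-plane impedance, evaporate gold pads of several areas onto films on ITO. Film resistance should scale inversely with area, which helps expose shorts and lead resistance. At 10 µS/cm, a 100 nm film under 1 mm² gives only 100 ohms, so measure the ITO contribution separately. On interdigitated electrodes, leftover surface liquid can dominate, so run an identically soaked PS blank.

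Make three independent samples per thickness and geometry, and measure them dry at one temperature. Include loaded PMMA homopolymer too. It should be nearly isotropic, so it shows how much apparent anisotropy comes from your setup.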